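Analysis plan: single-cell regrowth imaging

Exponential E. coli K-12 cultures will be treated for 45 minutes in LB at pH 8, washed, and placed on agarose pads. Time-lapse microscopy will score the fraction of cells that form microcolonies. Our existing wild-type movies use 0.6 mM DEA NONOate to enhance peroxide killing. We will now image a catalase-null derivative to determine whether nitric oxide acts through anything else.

The primary comparison will use 0.06 mM donor with 0.5 mM H2O2. Respiratory inhibition, which promotes Fenton damage, should already be complete there. Carrying over 0.6 mM would add protection that could cancel this effect, however precisely we count cells.

We will also image 0.15 and 0.6 mM donor, with untreated and single-agent controls. Sensitization means that combined survival, normalized to untreated cells, falls below the product of the single-agent survivals. Because gas loss varies between vessels, we will confirm that our lowest dose halts oxygen uptake.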